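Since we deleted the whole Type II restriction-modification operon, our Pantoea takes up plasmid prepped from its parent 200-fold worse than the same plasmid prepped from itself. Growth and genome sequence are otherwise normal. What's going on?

Most likely the mutant now restricts the methylation pattern it used to carry. Plasmid from the parent bears the Type II methyltransferase's marks, whereas plasmid from the mutant does not. Those marks can also silence the promoter of a methylation-dependent (Type IV) nuclease, so deleting the methyltransferase may have switched one on without any further mutation. The mutant's unmarked chromosome would be safe, hence the normal growth.

I'd test it in this order:

1. Exclude a prep difference, the main alternative. Compare fresh, repurified preps on a gel for amount and supercoiling, and mix them to see whether the parent's inhibits transformation.
2. Transform both preps into both strains. The parent should accept its own and restrict the mutant's, whereas bad DNA will fail in both.
3. Methylate mutant-derived plasmid in vitro with an enzyme of matching specificity, or compare plasmid from dam/dcm-negative E. coli with and without the cloned methyltransferase. A drop confined to the mutant shows that the mark is responsible.
4. Express the methyltransferase alone in the mutant while growing competent cells, alongside an empty-vector control. Repression predicts better transformation with parent-derived plasmid and no change with the mutant's own.
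5. Search the whole genome for mrr, mcrBC and related genes with REBASE or DefenseFinder, and use RNA-seq to find nucleases upregulated in the mutant. Knock out the best candidate there and check that the 200-fold gap closes.

For now, use DNA from the mutant or try a dam/dcm-negative E. coli, since Dcm marks can also be targeted. For a permanent host, delete only the endonuclease gene from the parent, since retaining methylation should keep the second nuclease silent.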